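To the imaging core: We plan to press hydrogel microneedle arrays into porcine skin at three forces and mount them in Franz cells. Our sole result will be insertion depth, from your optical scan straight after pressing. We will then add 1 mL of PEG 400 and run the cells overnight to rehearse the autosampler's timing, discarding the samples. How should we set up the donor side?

Reply: You will be flooding something that is only lightly lodged, and liquid can undo such a hold, leaving later readings to describe an altered specimen. Enzymes held on mineral particles by a reversible tag, for instance, can leach off and look inactivated. In a delivery study, needles that lift out stay unswollen and make the compound seem impermeable.

To mislead you, however, the movement must come before the measurement. Your arrays may well lift overnight, but their depths will already be recorded.

An ordinary weight will do. Press each array for 30 seconds, let us scan it, then mount the cell, set a mesh weight on top and fill the donor.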